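## Bright singlets are an unsafe benchmark

When modeling intersystem crossing in iodinated dyes, choosing a functional by its fit to the bright singlets is unsafe. In core-iodinated BODIPYs, B3LYP gives good energies for the lowest singlets yet places the higher iodine lone-pair (n,π*) states over 1 eV too low. These states and the C–I σ* states carry the strong spin–orbit coupling (SOC). At planar geometries, their couplings to the low states or to each other are up to about 1,000 times those among the low (π,π*) states.

## What to do

Optimize with dispersion-corrected B3LYP/dhf-TZVP and an iodine pseudopotential. Compute ten excited singlets and ten triplets with ADC(2) and your candidate functionals. Match states by orbital character, then compare energies and SOC, including the (n,π*) and σ* states. Use M06-2X or Tamm–Dancoff BHLYP to remove most of the (n,π*) error, although BHLYP gives a poorer S1 energy than B3LYP. The established gain is in energies, not rates or yields.

For surface hopping, use Tamm–Dancoff BHLYP-D3 with S0–S6 and T1–T10 as a workable starting point. In diiodinated BODIPY, triplets above T3 fill on the same time scale as the lower ones, though this rests on simulations with artificially amplified SOC. Real crossing may instead run mainly among low (π,π*) states that gain SOC through out-of-plane motion, so propagating the high states may be unnecessary. The wider benchmark helps either way, because that borrowed coupling also depends on the iodine states' energies.

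## Why B3LYP fails

The (n,π*) states transfer charge from iodine to the ring, and functionals with little exact exchange underestimate charge-transfer energies. An orbital overlap below 0.3 suggests such a state. The low (π,π*) singlets are local excitations, so fitting them does not expose the error.

## Checking other systems

For a different dye, compute the same twenty states at one geometry with B3LYP and Tamm–Dancoff BHLYP, match them by character and inspect their SOC to the low states. Shifts of around 1 eV in strongly coupled states call for ADC(2), whereas a low-state benchmark is probably enough when the iodine states are found but agree or couple weakly.

## Scope and default

These findings hold for gas-phase 2-iodo-BODIPY and diiodinated I-BODIPY, and B3LYP remains suitable for the latter's low-energy absorption spectrum. Other dye families, remote iodine, lighter halogens, strongly bent excited states, solvent and range-separated functionals are untested, so treat the error there as a possibility worth checking.

By default, benchmark the (n,π*) and σ* states alongside the bright ones, choose a functional that places them reasonably, and include them in the dynamics.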